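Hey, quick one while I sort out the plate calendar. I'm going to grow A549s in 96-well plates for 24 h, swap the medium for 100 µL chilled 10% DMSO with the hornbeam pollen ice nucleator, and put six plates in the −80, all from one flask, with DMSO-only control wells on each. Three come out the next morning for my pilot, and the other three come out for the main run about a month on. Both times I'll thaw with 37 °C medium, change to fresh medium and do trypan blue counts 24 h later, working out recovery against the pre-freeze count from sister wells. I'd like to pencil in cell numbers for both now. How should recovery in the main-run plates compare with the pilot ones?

The only planned difference is the extra month at −80, so the question is whether that costs you many cells. It is above the glass transition of a DMSO solution, roughly −120 °C, so cells do slowly deteriorate there. For a robust line like A549, though, that usually matters over many months, and four weeks in a steady freezer should cost little. Most of the damage comes during freezing and thawing, and both sets share the same flask, freezing run and thaw method. The nucleator does its job during the initial cooling by limiting supercooling, so its advantage over the DMSO-only wells should carry through storage.

Seal and bag the plates and keep them towards the back, where the small volumes won't warm each time the door opens.

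I'd expect main-run recovery to be about the same as the pilot, at most a little lower. Pencil in the same cell numbers for both, then update them together once you have the pilot counts.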